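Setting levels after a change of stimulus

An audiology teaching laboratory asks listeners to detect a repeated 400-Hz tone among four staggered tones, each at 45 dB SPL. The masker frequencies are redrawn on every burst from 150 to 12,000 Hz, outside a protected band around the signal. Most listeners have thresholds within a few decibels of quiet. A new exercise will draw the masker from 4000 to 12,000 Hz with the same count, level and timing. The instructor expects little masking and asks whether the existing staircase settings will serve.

The first thing to establish is where the retained band lies relative to the signal. When sparse random tones are confined to about three octaves surrounding a signal, listeners can lose the ability to hear it as a separate stream. Thresholds may then rise by roughly 20 dB, although the change in density amounts to only a few decibels.

In this exercise, the lowest masker frequency is ten times the signal frequency. The restriction removes every close neighbor, leaving one low tone beneath a group of high ones. The instructor's expectation is sound, and the ordinary procedure applies.

1. Confirm the distance to the nearest masker. Here it is log2(4000/400), or about 3.3 octaves.
2. Consider the energy reaching the signal's auditory filter. Tones at 45 dB SPL and this far above the signal contribute a negligible amount. There are more tones per octave within the new band, but none near 400 Hz, so no density correction is needed.
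3. Calibrate the output. Use smooth onset and offset ramps, and check that the equipment produces no audible clicks or distortion near the signal frequency.
4. Measure each listener's threshold in quiet, and take it as the forecast for the masked threshold.
5. Keep the existing starting level, step sizes and limits. Settings that already handle thresholds near quiet need no extra headroom.
6. Run the masked tracks, and subtract the quiet threshold from each result. Expect differences near zero, within a few decibels of ordinary retest variation.

Formal evidence on remote random-tone maskers is sparse, but the first few pairs of quiet and masked tracks provide a direct check. If the exercise later includes spatial separation, calculate release as co-located minus separated threshold using the new range. A value near zero would be expected, because there is almost no masking for separation to remove.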